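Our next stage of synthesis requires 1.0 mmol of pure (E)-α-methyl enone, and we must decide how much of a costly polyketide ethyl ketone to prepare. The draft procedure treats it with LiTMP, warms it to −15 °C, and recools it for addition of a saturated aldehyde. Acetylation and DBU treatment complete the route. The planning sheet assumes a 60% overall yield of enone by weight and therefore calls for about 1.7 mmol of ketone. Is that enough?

Begin with what a weighed yield counts. E and Z enones have the same mass, so the ketone required is n = T/(Y × f × r). Here T is the target amount, Y is the combined enone yield, f is the E fraction and r is the recovery from any isomer separation.

The sheet assumes f = 1, as though elimination sent every adduct to E. In general, f is the average E selectivity of the aldol diastereomers, weighted by how much enone each supplies. If their selectivities differ, anything that changes their proportions can change f, including the enolate's thermal history. This explanation is unproven, but the practical consequence is that enolization above −30 °C can lower f to about 0.75. Recooling and excess DBU are unreliable remedies.

The draft therefore needs 1.0/(0.60 × 0.75), or about 2.2 mmol, before separation losses. Keeping f near 1 brings the requirement back toward 1.7 mmol, which leads to this procedure.

1. Use silyl protection on the ketone, since remote acetates and carbonates can reduce Y through degradation.
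2. Drip 2 equivalents of LiTMP into a roughly 0.05 M THF solution at −78 °C, and stir for 30 minutes.
3. Protect f by warming no further than −50 °C internally, for 20 minutes.
4. Introduce 1.5 equivalents of aldehyde at −78 °C. After 2 hours, quench with aqueous bicarbonate, chromatograph and combine the adducts.
5. Apply acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes, followed by pH 7 buffer and purification.
6. Leave the acetates with DBU (35 equivalents) in THF overnight at room temperature, and work up likewise.
7. Calculate f = E/(E + Z) from the crude β-vinyl integrals. E normally appears downfield, around δ 6.6, and gives an α-methyl to γ-proton NOE.

The value 0.75 has limited support, so measure Y and f in a small complete run before fixing the budget.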